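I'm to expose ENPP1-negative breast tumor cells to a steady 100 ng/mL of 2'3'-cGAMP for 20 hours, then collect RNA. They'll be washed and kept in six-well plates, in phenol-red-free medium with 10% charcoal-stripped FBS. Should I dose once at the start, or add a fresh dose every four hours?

The obvious worry is that the cells will destroy the dose, but they lack ENPP1, the enzyme responsible. So my only reason for topping up is that ordinary FBS degrades cGAMP, and I'd be crediting a processed material with the activity of its starting material. A treatment can take away more than it was designed to, and keeping most of the protein doesn't guarantee keeping any one enzyme active.

Here the treatment is stripping. If the serum no longer clears cGAMP, five doses would build toward 500 ng/mL, and I'd attribute the RNA changes to a fifth of that.

Commercial stripped FBS can indeed lack this activity, for unknown reasons, so with these cells I expect most of one dose to last the night. Since the evidence covers one product, I'll first incubate 100 ng/mL in our medium without cells and compare samples at zero and 20 hours, diluting both alike for the ELISA. If recovery is nearly complete, I'll dose once.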